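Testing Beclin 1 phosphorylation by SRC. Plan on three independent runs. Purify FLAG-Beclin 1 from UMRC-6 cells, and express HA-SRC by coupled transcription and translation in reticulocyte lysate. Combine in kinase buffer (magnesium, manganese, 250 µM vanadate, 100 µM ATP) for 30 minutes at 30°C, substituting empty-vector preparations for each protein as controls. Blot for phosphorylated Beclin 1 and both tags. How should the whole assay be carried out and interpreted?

Both preparations could carry other kinases. However, Beclin 1 with empty-vector lysate contains the same contaminants, ATP and vanadate as the complete reaction, so their activity, and any pre-existing phosphorylation, will appear in that lane. They cannot by themselves explain an increase on adding SRC. The reaction with SRC and mock FLAG eluate reveals SRC autophosphorylation, which is useful because both proteins run near 60 kDa.

Purify Beclin 1 on anti-FLAG beads, wash thoroughly and elute with FLAG peptide. Set up all four combinations of protein and empty-vector preparation, matching lysate volumes and Beclin 1 input. Start with ATP, incubate for 30 minutes at 30°C, and stop by heating in SDS sample buffer. Block blots with BSA and probe for tyrosine-phosphorylated Beclin 1, FLAG and HA. If using general phosphotyrosine antibody, recapture Beclin 1 before blotting. Normalise the phosphorylation signal to FLAG.

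A signal clearly above the controls in all three runs, only when both proteins are present, shows SRC-dependent phosphorylation in vitro and supports Beclin 1 being a SRC substrate.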